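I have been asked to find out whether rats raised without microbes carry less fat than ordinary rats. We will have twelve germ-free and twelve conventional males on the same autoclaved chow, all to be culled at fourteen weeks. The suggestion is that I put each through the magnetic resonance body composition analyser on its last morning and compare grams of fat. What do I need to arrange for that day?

Above all, I need a dissector, because I should not rest this comparison on the analyser. Germ-free rats have enlarged caeca. In young adult, chow-fed male C57BL/6J mice raised germ-free, EchoMRI fat readings drop by anything from a twentieth to a half after death and caecum removal. Probably a varying share of the contents registers as fat, although death and dissection could move the reading too. That is a finding in mice, but it gives me good reason to check in rats.

Taking caecal weight off body weight would leave the fat figure untouched. Nor can I trust a second scan of the carcass, since in conventional mice dissection and caecum removal push the fat reading up.

So the day will run like this.

1. Beforehand, I will fix anatomical boundaries for the interscapular brown, inguinal white and visceral white fat.
2. I will scan each live rat, saving both fat and lean readings.
3. At the cull I will weigh the rat, then remove and weigh its full caecum, whose size would give away the group.
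4. A colleague who knows neither group nor caecal size will take the coded carcass and dissect and weigh the three depots.
5. I will compare each depot in grams. If the groups differ in size, I will first try depot mass = intercept + group effect + slope × caecum-free body mass. Total weight would count gut contents as rat.
6. I will plot scanned fat against summed depot mass by group. Higher or more scattered germ-free readings at the same depot mass would make me suspect the caecum.

The depots hold only part of the body's fat, and weighing them is not proven more accurate than scanning, but it does keep caecal contents out. I will book my colleague and make blinded depot weights the primary outcome, reported as an index of adiposity.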